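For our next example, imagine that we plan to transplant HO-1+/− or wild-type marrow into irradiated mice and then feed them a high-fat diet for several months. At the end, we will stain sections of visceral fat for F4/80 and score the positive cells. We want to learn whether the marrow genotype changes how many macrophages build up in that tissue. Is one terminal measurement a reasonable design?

Some of you will be uneasy about a late count in this genotype, and I can see why. Four days after thioglycollate, HO-1+/− mice have normal peritoneal macrophage numbers even though the cells migrate less in transwells. If we were judging migration from that lavage, we would add a four-hour LPS challenge with PBS controls and test unexposed cells in a transwell.

But look at what we are asking today. We want the amount of macrophage buildup in fat, and the stained section shows us that very thing. What is more, the genotype's effect is visible there. After prolonged high-fat feeding, mice with HO-1+/− marrow have less macrophage infiltration in visceral fat than mice with wild-type marrow. Whatever mix of arrival, survival and departure produces that difference, the score answers our question.

So we keep the design. We sample the same fat depot in every animal, score the sections blind, treat each mouse as one observation, and report the comparison as macrophage accumulation.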